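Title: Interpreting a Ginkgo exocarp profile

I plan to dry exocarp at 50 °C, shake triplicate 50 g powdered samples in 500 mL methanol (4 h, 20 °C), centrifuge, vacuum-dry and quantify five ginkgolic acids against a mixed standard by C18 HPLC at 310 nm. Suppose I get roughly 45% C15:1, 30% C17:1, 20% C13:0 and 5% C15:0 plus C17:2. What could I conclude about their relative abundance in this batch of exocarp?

The measured proportions will represent the exocarp provided that the five compounds are recovered about equally. The first question is therefore whether methanol favours certain chain lengths or degrees of unsaturation. All five share a salicylic acid head, differ by at most four carbons and two double bonds, and dissolve readily in methanol. Even at a rough content of 5% of dry mass, the extract would hold only 5 mg/mL in total, so solubility should not limit any of them. Extract retained in the pellet lowers total recovery but has essentially the same composition as the supernatant. To erase either gap among the leading three, one homologue would have to be recovered 1.5 times as efficiently as the next, which is implausible for powder shaken for four hours in this much solvent.

Drying could in principle cause decarboxylation or oxidation. However, 50 °C is mild for decarboxylation, which would in any case affect the shared head group similarly across the series. Oxidation would fall mainly on the diene C17:2, and a modest loss of such a minor component would barely move the main proportions.

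Unequal detector response is also a small concern. Absorbance at 310 nm comes from the common aromatic chromophore, so molar responses are similar, and a mixed standard of known composition accounts for the remaining differences.

The straightforward conclusion holds. In this batch of dried exocarp, C15:1 is the most abundant of the five measured ginkgolic acids at about 45%, followed by C17:1 at about 30% and C13:0 at about 20%. Together these make up roughly 95%, with C15:0 and C17:2 as minor components that the combined figure does not rank. The values should be reported as shares of the five quantified acids, stating whether they are by mass or by moles.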